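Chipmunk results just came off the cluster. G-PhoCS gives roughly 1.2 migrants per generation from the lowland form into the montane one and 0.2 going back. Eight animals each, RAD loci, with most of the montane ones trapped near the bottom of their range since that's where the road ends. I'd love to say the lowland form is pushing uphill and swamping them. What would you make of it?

I'd read it as evidence of gene flow, possibly biased uphill, but it doesn't show swamping. Your montane animals come from where lowland ancestry should be commonest, and one or two recent backcrosses among eight could produce that asymmetry. G-PhoCS also fits a constant rate since the split, so it can't distinguish an advancing front from an old, stable contact zone. Above roughly one migrant per generation, its estimates can change size and direction between runs, and yours is borderline. Even a true 1.2 migrants per generation is compatible with the forms staying distinct.

Start by running ADMIXTURE and plotting hybrid index against interclass heterozygosity and trap elevation. Then rerun G-PhoCS with at least three seeds, with and without any recent hybrids. If seeds disagree, direction is unresolved. If the asymmetry disappears only without the hybrids, it mostly reflects those animals. If it holds, check that the credible interval on the difference excludes zero and that matched simulations distinguish one-way from symmetric migration. Compare the raw rates too, since migrant numbers scale with the receiving population's size.

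Showing uphill movement takes a comparison through time, for which older museum skins from those slopes are your best bet. Another eight to ten animals from well above the road, perhaps through tissue loans, would show how far lowland ancestry reaches.

For now, you could write, "Estimates indicate gene flow between the lowland form and montane animals sampled near their lower range limit, with direction not yet resolved."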